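A spot that fades on a peptide array looks like proof that an enzyme has removed its phosphate. Yet a disabled enzyme can also reduce the antibody staining used to detect that phosphate. Nobody knows why, and a comparison with plain buffer counts such spots as substrates.

Plant breeders face something similar when they shake stem pieces in a chromosome-doubling drug. Some shoots can double with only solvent and shaking, possibly through stress. The mechanisms need not be related, but in both cases an untreated control lets one ingredient claim the work of the whole treatment.

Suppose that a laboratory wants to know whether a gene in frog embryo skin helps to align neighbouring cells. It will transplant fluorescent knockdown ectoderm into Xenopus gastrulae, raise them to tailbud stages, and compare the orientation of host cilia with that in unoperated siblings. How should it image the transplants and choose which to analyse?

The transplant corresponds to the added protein, and the surgery to the shaking. Either might turn cells, giving the gene a role it lacks. In embryos of the jellyfish Clytia, an incompletely integrated graft can act as a false aboral pole (the end opposite the future mouth) without any knockdown, probably through strain or altered adhesion. Core polarity knockdowns there instead reverse only the cells on the graft's aboral side, unless the orienting Wnt3 signal is close enough to mask this.

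Frogs may differ, so the laboratory should check. It should make equally many control transplants at matching positions, and image actin in three dimensions without squashing the embryos. Before anyone examines cilia, bulges, rosettes and borders of elongated cells should be flagged for separate analysis. A real effect should appear around flush knockdown transplants and be missing around flush controls.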